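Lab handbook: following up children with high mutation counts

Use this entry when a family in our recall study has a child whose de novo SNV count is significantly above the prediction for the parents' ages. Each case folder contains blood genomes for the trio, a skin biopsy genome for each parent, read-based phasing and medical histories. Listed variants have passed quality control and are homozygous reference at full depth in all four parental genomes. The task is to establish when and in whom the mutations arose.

1. Accept the count. Inherited variants can masquerade as new when a blood clone deletes a parent's transmitted haplotype, but they would remain heterozygous in skin. These calls are absent from both parents' skin, so proceed normally.
2. Compare phasing with the usual 77% paternal share, because a significant surplus from either parent suggests that parent's germline.
3. For such a surplus, review signatures, preconception chemotherapy and biallelic repair defects, since these may identify the cause.
4. If phasing is balanced, inspect allele fractions, because an excess below 0.4 suggests mutation after fertilization.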